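**Choosing a denominator**

Normalisation misleads whenever the reference behaves differently from the way the calculation assumes.

In cells treated with the inhibitor CHIR99021, the target kinase GSK3β can become less abundant, for unknown reasons. A blot expressed as phosphorylated over total kinase may then suggest increased phosphorylation although the phosphorylated band hasn't changed.

In RNA sequencing, each sample is usually scaled by one factor, as though all genes kept pace with total reads. Many don't, and the remaining trends can make unrelated genes seem coordinated. Both problems show up when the components are examined separately.

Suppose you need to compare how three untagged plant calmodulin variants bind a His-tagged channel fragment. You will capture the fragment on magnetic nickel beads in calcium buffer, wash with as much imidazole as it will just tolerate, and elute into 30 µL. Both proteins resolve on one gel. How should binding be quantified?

The handiest reference is itself a reactant, so it may shift with the outcome and absorb some of the difference. Recovered fragment stands where total kinase or total reads stood. If good binders help retain it, poor binders will look too good.

On cobalt beads, prey binding can raise bait recovery through stringent imidazole washes. On nickel, treat this as a suspicion to be tested:

1. Fix fragment input, bead volume, washes and fraction loaded.
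2. Run fragment alone, and each variant without fragment at every dose.
3. Convert bands to picomoles using each protein's own standards.
4. Subtract fragment-free background and compare variants at matched doses.
5. Report recovered fragment separately. Normalise to it only if it matches the fragment-only control across independent replicates.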